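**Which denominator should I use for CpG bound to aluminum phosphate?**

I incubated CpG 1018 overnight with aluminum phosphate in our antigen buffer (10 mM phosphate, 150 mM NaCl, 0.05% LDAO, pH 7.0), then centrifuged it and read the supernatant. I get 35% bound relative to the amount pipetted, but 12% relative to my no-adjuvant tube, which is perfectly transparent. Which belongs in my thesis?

**Best answer:** Neither is safe yet. Your control is missing CpG too, and LDAO is the likely reason. At 0.05% it can pull the oligo out of neutral saline, seemingly by precipitation, while the tube stays transparent. Your first figure counts that loss as binding, and your second relies on a depleted reference. Aluminum phosphate and CpG are both negative, so I'd expect little true adsorption.

Not every lab sees this, and precipitation at pH 7 is inferred, so test it yourself. Make replicate tubes without adjuvant at no LDAO, your antigen's carryover level and 0.05%. Give them the same incubation and spin, and blank each with its own buffer. Concentration in mg/mL is A260/(25.6 × path length in cm). Express each as a fraction of the detergent-free tube.

Then repeat the binding experiment at a level giving full recovery within error, and report 1 − (supernatant/control). Before adopting that buffer, confirm that your antigen stays soluble and that CpG recovery holds in the complete mixture during storage.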